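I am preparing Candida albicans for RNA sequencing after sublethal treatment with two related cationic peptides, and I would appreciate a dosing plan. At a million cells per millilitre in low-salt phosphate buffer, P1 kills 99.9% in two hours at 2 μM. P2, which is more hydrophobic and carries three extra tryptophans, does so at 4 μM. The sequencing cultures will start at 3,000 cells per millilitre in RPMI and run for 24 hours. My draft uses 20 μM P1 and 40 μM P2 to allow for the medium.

The most important change is to drop the common tenfold increase. At 40 μM, P2 could prevent growth altogether. A salt-tolerant peptide loses only some activity in medium, and your much lower cell density, longer exposure and gentler endpoint can make up that loss. It may inhibit growth at about its buffer killing concentration, whereas a salt-sensitive analogue can need around thirty times its own.

1. Judge salt tolerance for each peptide. P2's hydrophobicity and aromatic residues suggest tolerance, but retained killing in phosphate-buffered saline is better evidence. Helicity that rises with salt in circular dichroism would support it. P1's strength in buffer tells you nothing about this.
2. Run a pilot if you can. Test twofold dilutions from about 0.4 to 100 μM in RPMI at 3,000 cells per millilitre for 24 hours. Read XTT reduction and find each IC90, the concentration that reduces metabolic activity by 90%.
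3. Start at one quarter to one half of each IC90, adjusting from the curve so that enough biomass remains for extraction.
4. If a pilot is impossible, try P2 at one quarter to one half of its buffer value, which is 1 to 2 μM. Try P1, assuming it is salt-sensitive, at 8 to 15 times its value, which is 16 to 30 μM. Both ranges are extrapolated guesses.
5. Put a dilution plate beside the main cultures. Before committing RNA samples, confirm that treated cells grew substantially but less than untreated controls, and that most exclude a dye such as propidium iodide.

Do not reuse these doses in dense cultures, biofilms or plasma, where much more peptide may be needed or activity may disappear. The evidence covers very few peptides, the structural explanation is correlational, and the fractions have not been validated for transcriptomics. Your pilot and final check should overrule my estimates.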